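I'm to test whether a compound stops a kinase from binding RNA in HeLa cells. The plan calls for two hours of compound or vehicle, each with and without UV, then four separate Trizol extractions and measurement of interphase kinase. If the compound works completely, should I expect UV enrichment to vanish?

I'd be treating everything recovered as bound, and a total runs high when material can enter it another way. Congo red assays do this when dye precipitated by gentamicin is counted as bound to bacterial polysaccharide.

My other way in is as free kinase. More free protein reaches the interphase after UV, and other proteins will still crosslink. Enrichment could therefore persist, and I might reject a working compound.

Separate unirradiated controls underestimate this background, so for each treatment I'll pool equal amounts of SILAC-labeled irradiated and unirradiated cells before extraction. Complete inhibition should then bring their ratio near one. I'll also blot equal aliquots with and without RNase, and claim binding under either treatment only if digestion strengthens the kinase's normal band.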